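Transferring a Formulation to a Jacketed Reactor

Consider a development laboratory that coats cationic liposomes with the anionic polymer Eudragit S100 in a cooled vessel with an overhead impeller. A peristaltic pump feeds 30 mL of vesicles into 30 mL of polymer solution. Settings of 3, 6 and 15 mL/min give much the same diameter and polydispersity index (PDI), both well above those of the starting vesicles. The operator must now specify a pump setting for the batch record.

Pump settings should first be converted to durations, using addition time = volume ÷ rate. These feeds last ten, five and two minutes. In each, vesicles that have already turned negative share the vessel with positive newcomers, and the two probably stick together even when polymer is plentiful. Matching results may therefore reflect equal aggregation.

The decisive test is to deliver the whole volume within seconds. Prepare replicate batches with a slow feed, a four-second feed (450 mL/min) and a single quick injection, using a large syringe if necessary. Always add into excess polymer under vigorous stirring. Select the reproducible condition whose size and PDI lie closest to the uncoated values. Rate can be called unimportant only if the fastest delivery also gives no benefit. Zeta potential cannot decide the matter, since clusters become negative too.

Should aggregation remain, increase stirring or dilute the vesicles, and try polymer levels on both sides of the current one. Too little promotes clumping, but more can also enlarge particles.

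Evidence for the rate effect is limited to one bench-scale formulation, so confirm the benefit in the reactor itself and inspect the product by electron microscopy.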